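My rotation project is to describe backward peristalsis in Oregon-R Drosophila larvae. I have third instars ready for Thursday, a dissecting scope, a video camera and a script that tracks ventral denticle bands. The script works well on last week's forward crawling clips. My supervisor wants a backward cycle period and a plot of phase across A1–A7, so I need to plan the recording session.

I should tie one filament of dental floss around each larva's thorax and keep it on throughout filming. That steady constriction gives bouts of 3–10 backward waves. Undisturbed larvae seldom manage more than two, and poking provides no lasting drive.

I'll rinse and blot the animal, slide an overhand loop over its head, and tighten it ahead of the first abdominal denticle band until it indents without cutting. Tightness isn't well established, so I'll practice first. If there are no bouts, I'll tighten slightly. If peristalsis stops, I'll tie a fresh larva more loosely.

Each goes onto a thin coat of 0.8% agarose. I'll invert the dish, wait 30 seconds, and record for 1–2 minutes at 30 frames per second, keeping straight bouts of three or more waves. A7's dominant frequency f gives the period, 1/f, and significant multitaper coherence with A7 gives the phases.

I expect roughly a tenth of a cycle per segment, much as in the isolated nervous system. My legend will say that the crawling was induced by constriction.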